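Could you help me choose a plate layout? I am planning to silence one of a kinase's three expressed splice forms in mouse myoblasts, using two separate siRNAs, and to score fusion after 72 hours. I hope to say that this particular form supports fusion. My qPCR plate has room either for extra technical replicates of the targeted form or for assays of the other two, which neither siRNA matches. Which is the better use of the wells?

Measuring just the target is customary, but no amount of replication reveals what its siblings did. In cultured mammary epithelial cells, unmatched isoforms can rise or fall, usually by less than the target. In myoblasts, assume neither movement nor stability.

Spend the wells on all three forms and a shared region. Test each siRNA at your fusion assay's dose and time, against mock and non-targeting controls. Call the mRNA knockdown selective only if the siblings stay within control variation. Otherwise, report their changes and keep them as possible explanations for any fusion defect.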